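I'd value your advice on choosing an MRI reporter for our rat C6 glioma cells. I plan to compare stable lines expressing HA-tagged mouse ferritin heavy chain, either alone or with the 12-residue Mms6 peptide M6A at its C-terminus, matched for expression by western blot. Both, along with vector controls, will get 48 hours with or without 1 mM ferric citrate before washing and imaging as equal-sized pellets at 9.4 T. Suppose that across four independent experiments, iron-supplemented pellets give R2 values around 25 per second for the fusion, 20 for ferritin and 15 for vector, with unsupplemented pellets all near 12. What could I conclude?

I'll follow the iron from the medium to the R2 value. It starts as ferric citrate, some of which can form aggregates that stick to cells and survive washing, while some enters endosomes or the cells' own ferritin. Could that background explain the result? The vector cells experience all of this and rise only from 12 to 15 per second, against rises of 8 for ferritin and 13 for the fusion. The fusion line would need well over twice the vector's nonspecific signal to account for its advantage, and I see little reason for that in the same parental cells.

Next the iron must enter a cage, and I wonder whether 24 added peptides could spoil assembly or fill the interior. The ferritin C-terminus faces a cavity about 8 nm across, or roughly 270 cubic nanometres. The peptides total roughly 30 kDa and would occupy about 40 cubic nanometres, leaving most of the space free, and cellular ferritin is rarely filled to capacity anyway. A serious storage defect should also push the fusion towards the vector value, whereas it exceeds ordinary ferritin at matched expression.

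Finally, the stored iron becomes a mineral that relaxes nearby water. Equal-sized pellets and similar unsupplemented values argue against packing differences large enough to matter. However, R2 depends on the amount of iron, its mineral form and its clustering, so I cannot tell which of these improved.

I would conclude that ferritin-M6A is the better reporter in iron-supplemented C6 cells at 9.4 T, and I would choose it. It gives about 10 per second above vector, against 5 for ferritin, so roughly twice the reporter contrast. Neither gives appreciable contrast without added iron, so performance in tumours will depend on iron supply. Measuring iron per cell would distinguish greater loading from greater relaxivity, but these data alone do not demonstrate magnetite formation.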